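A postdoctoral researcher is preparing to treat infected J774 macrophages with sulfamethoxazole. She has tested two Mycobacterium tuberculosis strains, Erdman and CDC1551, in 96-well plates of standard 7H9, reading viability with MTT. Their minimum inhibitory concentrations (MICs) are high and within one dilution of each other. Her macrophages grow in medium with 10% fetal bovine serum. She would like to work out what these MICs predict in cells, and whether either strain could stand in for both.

Begin with what sets the MIC. Sulfonamides restrict new folate synthesis, so a cell's tolerance depends partly on recycling the folate it already has. Two methionine synthases release folate from its methylated form. Schematically,

recycling capacity = MetE activity + MetH activity.

MetH needs vitamin B12, while MetE is repressed by it. Standard 7H9 lacks B12, so only the first term contributes, and her strains look alike. Macrophages apparently provide B12, leaving mainly the second term. That term is near zero in CDC1551, whose metH is truncated. Its folate should become trapped, and far less drug should suffice. Her matching MICs therefore say nothing about the enzyme that matters in cells.

The procedure follows from exposing each term.

1. Check metH in both stocks, keeping Erdman as the reference if its gene is intact. Add an existing complemented control if possible.

2. Make the base from 4.7 g/L 7H9, 5 g/L albumin, 2 g/L dextrose, 0.85 g/L NaCl, 0.2% glycerol and 0.05% tyloxapol.

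3. Use it alone, with 1 µM light-protected cyanocobalamin, and with cyanocobalamin plus 1 mM L-methionine. Titrate B12 until further additions leave the MIC unchanged.

4. Expose about 10,000 washed cells per well to twofold dilutions spanning 0.03–64 µg/mL. Read with MTT after seven days at 37°C.

5. Because losing both enzymes also cuts methionine production, accept an MIC only when its matching drug-free well grows.

6. Calculate R = MIC without B12 / MIC with B12. The model predicts R near one with intact MetH and much larger without it, possibly a hundred or more. Methionine replaces the missing product without releasing folate, so continued sensitization argues against mere starvation.

7. Count colonies of both strains from treated and untreated macrophages at 0 and 72 hours, retaining the serum.

Neither strain can substitute for the other. The last step matters because trapping is inferred in tuberculosis from other bacteria, and even agreement would not demonstrate clinical efficacy.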